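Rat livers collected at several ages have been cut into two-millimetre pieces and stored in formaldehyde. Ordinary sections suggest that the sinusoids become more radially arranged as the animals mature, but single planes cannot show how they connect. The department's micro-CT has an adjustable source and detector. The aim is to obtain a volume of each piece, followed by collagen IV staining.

Begin with what makes a sinusoid visible: the signal difference across its wall must exceed the noise, and blur must be smaller than its width.

In wax, the density difference at a protein boundary is roughly 0.45 g/cm³. Laboratory sources have little flux or coherence, so routine scans easily lose it. A narrow core reduces unnecessary material, a scan of hours to days collects more photons, drift correction limits blur, and phase retrieval improves contrast-to-noise. Together these can reveal cells in unstained paraffin, so pilot that combination first. Outcomes are inconsistent between laboratories, particularly for liver, so check against stained sections of the pilot core.

If that fails, the remaining variable is the difference itself. Against air it becomes about 1.35 g/cm³, three times larger. Freeze-drying achieves this without eosin, and heavy staining would restrict later analyses anyway. Settle acid concentration, timings and scan settings on spares, then proceed:

1. Measure each fixed piece and reserve its neighbour for conventional processing.
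2. Acidify with acetic acid.
3. Rinse in phosphate-buffered saline, followed by ultrapure water to remove salts.
4. Dehydrate in ethanol and snap-freeze. Lyophilise until mass is steady, having confirmed that the dryer accepts ethanol.
5. Secure the piece in a dry, closed, thin-walled holder, with no glue or wax entering its pores.
6. Scan dry with several voxels across a sinusoid. By similar triangles, voxel size = effective detector pixel size × R1/(R1 + R2), where R1 runs from source to sample and R2 from sample to detector.
7. Confirm that sinusoids continue between slices, inspect for cracks and ice damage, and remeasure.
8. Rehydrate, embed in paraffin, section, and perform H&E and immunostaining. Align slides by their vessels, allowing for deformation.

Only about 30% of the volume may remain, and its cube root gives two-thirds of the length. Architecture is largely retained, but that rests on sparse human evidence. Verify structure and staining against your controls at every age.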